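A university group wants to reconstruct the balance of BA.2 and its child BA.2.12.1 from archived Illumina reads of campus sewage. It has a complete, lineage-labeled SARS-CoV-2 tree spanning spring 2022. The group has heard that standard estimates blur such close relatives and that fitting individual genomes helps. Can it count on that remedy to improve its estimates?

Yes, with WEPP, though haplotype fitting by itself is no guarantee. Reads sample genomes, so each allele's expected frequency is the summed proportion of genomes carrying it. Barcodes substitute lineage roots for those genomes and misallocate abundance, most plausibly because real genomes diverge from their roots and share neighbors' mutations.

Keep genomes as the unknowns instead. Select candidates from the tree, minimize Σ depth × |observed frequency − predicted frequency|, merge rare candidates, add neighbors and refit. Expect roughly fivefold less error overall. The group should run WEPP, then sum by lineage.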